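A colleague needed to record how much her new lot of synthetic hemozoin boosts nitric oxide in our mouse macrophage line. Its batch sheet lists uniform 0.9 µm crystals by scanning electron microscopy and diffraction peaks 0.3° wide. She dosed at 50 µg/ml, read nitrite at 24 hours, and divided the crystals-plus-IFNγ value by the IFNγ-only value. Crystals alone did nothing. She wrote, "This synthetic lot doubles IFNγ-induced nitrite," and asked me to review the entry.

Her entry can stand. Dosing by weight becomes misleading when poorly controlled precipitation yields aggregated nanocrystals, which provoke more nitric oxide per microgram than parasite-sized synthetic crystals. Her batch sheet shows that the crystals are already parasite-sized and well ordered, so that cause is absent. A comparison with natural pigment would be needed for a claim about the parasite's own material, but her sentence concerns only this lot. The ordinary ratio is the right calculation, and the crystals-only control behaved properly. I approved the result as written.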